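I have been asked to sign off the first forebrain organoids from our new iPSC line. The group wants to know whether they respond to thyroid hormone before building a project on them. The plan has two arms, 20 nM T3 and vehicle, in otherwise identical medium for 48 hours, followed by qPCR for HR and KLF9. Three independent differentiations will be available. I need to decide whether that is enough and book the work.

Is there any reason to distrust these genes here? They mislead when lower expression is taken as proof that uptake has been blocked. In brain organoids periodically fed high T3, weeks of silychristin raise responsive transcripts above T3 alone, as iopanoic acid does, and inhibitor activity has to be read from T3 loss in the medium.

My arms are hormone and vehicle. There is no inhibitor, and I am inferring nothing about transport. The group is asking whether transcription responds, which is exactly what qPCR measures. Showing that T3 disappears from the medium would not answer them. The ordinary design is right.

1. I will divide age- and size-matched organoids from each differentiation between the arms, with several wells in each, so that batch differences cannot pass for a hormone effect.

2. I will check the supplement for T3 and use a formulation without it in both arms, since background hormone could narrow the contrast.

3. I will add 20 nM T3 or matched vehicle, then harvest both arms together at 48 hours after checking that the tissue looks healthy.

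4. I will extract RNA, remove genomic DNA and reverse-transcribe equal amounts.

5. I will run HR, KLF9 and two reference genes that are stable under treatment, with no-template and no-reverse-transcriptase controls.

6. For each target, I will subtract the mean reference Ct to get ΔCt, then subtract the matching vehicle ΔCt to get ΔΔCt. With primer efficiencies near 100%, fold induction is 2^(−ΔΔCt).

7. I will treat each differentiation as one biological replicate and compare the arms on the ΔCt scale.

I am booking the qPCR as proposed, and will sign the organoids off as responsive if both genes rise consistently over vehicle.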